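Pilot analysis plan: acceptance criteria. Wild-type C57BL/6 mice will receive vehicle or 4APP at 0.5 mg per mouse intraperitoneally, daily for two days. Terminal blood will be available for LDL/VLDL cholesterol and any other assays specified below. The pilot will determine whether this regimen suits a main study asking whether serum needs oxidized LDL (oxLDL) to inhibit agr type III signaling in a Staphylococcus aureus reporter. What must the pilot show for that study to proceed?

Compare oxLDL per volume of plasma between the arms, and try this first as the criterion for depletion. Cholesterol will document drug action only. In this strain, the regimen halves LDL/VLDL cholesterol, yet isolated LDL bears close to twice the lipid oxidation per unit of protein, and serum inhibition of type III signaling persists. The implied oxLDL total is approximately unchanged. A pilot accepted on cholesterol could therefore commit the main study to comparing two groups with similar oxLDL.

The analysis will proceed as follows.

1. Plasma from every animal will be protected with antioxidant at collection and handled identically.
2. The assay will capture apolipoprotein B (apoB) and detect oxidized phospholipids with the E06 antibody.
3. A dilution series will identify one dilution that places both arms in the linear range. Saturated capture is unacceptable because it reflects only oxidation per particle.
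4. Equal volumes will be assayed at that dilution. The primary outcome will be signal per plasma volume, without division by apoB, since that ratio cannot by itself give the total.
5. The fractional fall, 1 − (drug mean / vehicle mean), will be calculated for both signal and LDL/VLDL cholesterol. A clearly smaller fall in signal will mean that cholesterol overstates depletion in this model.

Is this criterion certain to work? No. It is a proposed check, worth trying first, and it has no validated cutoff. What can be relied on is that, in these mice, the drug lowers cholesterol and the LDL recovered is more oxidized, which makes cholesterol alone inadequate grounds for acceptance.

If the plasma results do not support depletion, the main study will use 4APP in mice lacking the oxidase Nox2, where it further lowers already weakened serum activity. Because Nox2 loss impairs other defenses too, drug will be compared with vehicle within each genotype.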